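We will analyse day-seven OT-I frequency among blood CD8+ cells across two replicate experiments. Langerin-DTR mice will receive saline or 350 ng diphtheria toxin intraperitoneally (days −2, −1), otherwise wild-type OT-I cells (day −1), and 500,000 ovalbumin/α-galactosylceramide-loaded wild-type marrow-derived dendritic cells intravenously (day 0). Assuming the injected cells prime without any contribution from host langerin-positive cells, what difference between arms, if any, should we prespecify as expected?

I need to ask what the toxin does besides removing langerin-positive cells. Could it harm the vaccine or the OT-I cells, which arrive alongside the second dose? Neither carries the introduced receptor, and ordinary mouse cells are roughly a thousandfold or more resistant. Two 350 ng doses are well below what should injure them, and little toxin should remain by day zero. Host NKT cells should likewise be spared, and the injected cells can present α-galactosylceramide to them on their own CD1d.

Could dying host cells or contaminants in the toxin alter priming or the CD8 denominator? The depleted population is small, and any resulting inflammation should be minor beside glycolipid-driven NKT activation. Although some of the depleted dendritic cells express CD8α, they make up a negligible share of blood CD8+ cells. Saline injections match the handling.

Under the stated assumption, I would prespecify no difference in day-seven OT-I frequency, meaning a toxin-to-saline ratio of about one, with expansion in both arms and experiment included as a blocking factor. A substantial, reproducible reduction with toxin would argue against the assumption and for a contribution from host langerin-positive cells.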